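Read a positive stem PCR too quickly, and you may throw away a resistant citrus plant. Shoots grafted onto rootstocks with greening disease can test positive while transmitting nothing, probably because bacteria keep arriving from below and PCR counts dead ones too. A trace supplied by a neighbour needn't mean that the functioning thing is there.

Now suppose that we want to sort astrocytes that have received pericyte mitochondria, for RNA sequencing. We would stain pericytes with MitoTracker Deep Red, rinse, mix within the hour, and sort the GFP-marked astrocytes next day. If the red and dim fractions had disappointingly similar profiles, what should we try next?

Before sequencing deeper, notice that we too are detecting a traceable molecule beside a continuing supply of it. The pericytes are our rootstock, and dye is our bacterial DNA. It seeps out and stains resident mitochondria, padding the red fraction with astrocytes that received no organelles. A real difference could be diluted away.

We, however, can run down our supply first. Stained donors need about a day in dye-free medium, since rinsing leaves releasable dye inside them. Stain a day ahead, wash five times, rest them attached for 24 hours, and wash the harvested pellet twice. That interval rests on microscopy, so check on the sorter that filtered donor-conditioned medium no longer shifts astrocyte fluorescence.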